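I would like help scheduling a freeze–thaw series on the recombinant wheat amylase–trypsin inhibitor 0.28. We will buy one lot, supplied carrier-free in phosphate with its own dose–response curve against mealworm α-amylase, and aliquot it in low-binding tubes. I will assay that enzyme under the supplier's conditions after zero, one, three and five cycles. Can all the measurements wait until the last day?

Loss to the tube walls is the common fear with carrier-free protein, and your low-binding tubes address it. Leaving every measurement to the end also stakes the experiment on a recombinant protein having its namesake activity. That goes wrong when the activity is merely inferred from native material. CM3 from human cells and 0.19, CM1 and CM3 from Pichia inhibit neither amylase nor trypsin, for unsettled reasons, which is why human-cell CM3 is best assayed on α-glucosidase.

You are inferring nothing, because the curve belongs to this very lot, enzyme and set of conditions. Keep the amylase assay, and stagger the cycles so that all finish on the same morning. Run the dilution series together with one enzyme stock, and report 100 × IC50(uncycled) / IC50(cycled).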